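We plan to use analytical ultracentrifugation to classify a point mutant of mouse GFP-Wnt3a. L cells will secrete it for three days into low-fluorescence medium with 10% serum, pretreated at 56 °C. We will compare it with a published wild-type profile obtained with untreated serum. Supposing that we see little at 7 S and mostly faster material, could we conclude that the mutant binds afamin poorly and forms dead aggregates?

Your two profiles would differ in an ingredient's temperature history as well as in the mutation. Customary heating or cold storage tends to remove sensitive activities and leave the hardier ones to define the result. In yeast membranes, for instance, frozen storage lowers proton-pump activity while other enzymes go on producing a signal. Here, afamin binding is the sensitive activity and the large assemblies are what persists, so you could blame the mutation for a change caused by the serum.

Neither conclusion would follow. Wild-type Wnt3a also gives a reduced 7 S peak and mostly high-molecular-weight material when serum has been heated at 56 °C, probably because afamin is damaged. Even with intact afamin, those assemblies make up about half the signal, and they appear to remain active.

Grow mutant and wild type side by side in one lot of unheated serum, and compare their 7 S area fractions. Then measure reporter activity per background-subtracted GFP fluorescence, and co-culture each with cells secreting the Frizzled8 cysteine-rich domain. Normal assemblies dissociate, shifting signal to about 6.0 S. Call the mutant's assemblies dead aggregates only if they signal poorly and resist that shift.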